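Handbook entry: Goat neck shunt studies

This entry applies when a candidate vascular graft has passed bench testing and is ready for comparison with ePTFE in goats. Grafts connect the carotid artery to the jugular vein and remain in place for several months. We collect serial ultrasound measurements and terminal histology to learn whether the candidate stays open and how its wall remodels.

1. **Place one graft in each goat.** Keep the opposite jugular untouched, or sham-operated if a surgical control is required. This decision matters most. Using both sides promises paired data from fewer animals, but either material can narrow its outflow vein within about four weeks. With both jugulars compromised, collateral drainage may fall short and the goat may be lost to brain edema.

2. **Randomize material and side.** Balance left and right within each group so that side cannot masquerade as a material effect. Four goats per material will show only feasibility, so add animals to compare patency.

3. **Prepare for losses if both sides must be used.** Settle neurological humane endpoints beforehand, and watch a small initial cohort beyond four weeks. Enroll n/(1 − p) goats to finish with n, starting with a loss fraction p of one third.

4. **Image both outflow veins and every graft weekly.** A graft can flow well while the head drains poorly. Narrowing on both sides requires prompt veterinary review and more frequent checks, even in an alert animal. Head swelling, dullness, head pressing, ataxia, blindness and seizures are emergencies. Never wait for occlusion.

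5. **Establish why each failure occurred.** Section the venous anastomosis and outflow vein before recording thrombosis, since neointimal hyperplasia can close a graft without a clot. After any early death, examine the brain for edema.

6. **Recalculate patency over all implants.** Goats removed for stenosis are not a random sample, so a figure based on survivors runs high.

Reports from different labs disagree, and the frequency of this complication is unknown. Check it against our own imaging and necropsy records, and revise p accordingly. These steps are reasoned precautions and will not stop the grafted vein from narrowing. The concern does not directly extend to limb shunts or artery-to-artery grafts, and other species may drain differently.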